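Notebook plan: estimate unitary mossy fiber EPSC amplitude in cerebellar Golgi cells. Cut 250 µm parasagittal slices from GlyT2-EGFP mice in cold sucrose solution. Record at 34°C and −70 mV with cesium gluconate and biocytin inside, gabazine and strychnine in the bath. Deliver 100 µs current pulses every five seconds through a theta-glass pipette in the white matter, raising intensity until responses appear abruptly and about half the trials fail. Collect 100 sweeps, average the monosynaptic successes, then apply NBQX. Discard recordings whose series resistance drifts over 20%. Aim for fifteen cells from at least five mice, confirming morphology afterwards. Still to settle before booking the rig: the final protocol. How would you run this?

For this average to be unitary, each success needs to come from one mossy fiber acting directly on a Golgi cell. Recruiting several axons is the first risk. A theta-glass pipette keeps the stimulus local, and an abrupt response with about half the trials failing is reasonable evidence for one axon near threshold. Two axons with nearly identical thresholds remain possible, but that is an ordinary limit of minimal stimulation.

Next, mossy fibers excite granule cells, which also contact Golgi cells, and blocking inhibition makes that route easier to recruit. However, it requires another synapse and a granule cell spike, so those events should arrive later and with more jitter. We are already restricting the average to monosynaptic responses. Stimulating in the white matter also makes direct granule cell activation unlikely, and evidence for substantial fast climbing fiber input to Golgi cells is weak.

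Should failures enter the average? Near threshold, many simply mean that the axon did not fire, so including them would underestimate the connection. Excluding them also removes genuine release failures, which means our number is the amplitude when transmission succeeds. That is a conventional unitary measure.

The recording conditions suit it. Five seconds between pulses should allow most short-term plasticity to recover. At −70 mV in normal magnesium, the fast peak should be mainly AMPA-mediated, which NBQX will check. Cable filtering and gap junctions can attenuate the current, but mossy fibers contact the relatively proximal basal dendrites, and we are monitoring series resistance. GlyT2-EGFP also labels other interneurons, including Lugaro cells, but the biocytin morphology addresses that.

I am fairly confident that the remaining risks are the usual small uncertainties of this method. We should book the rig and run the protocol as written, which should give a reasonable estimate of putative single-fiber EPSC amplitude at the soma.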